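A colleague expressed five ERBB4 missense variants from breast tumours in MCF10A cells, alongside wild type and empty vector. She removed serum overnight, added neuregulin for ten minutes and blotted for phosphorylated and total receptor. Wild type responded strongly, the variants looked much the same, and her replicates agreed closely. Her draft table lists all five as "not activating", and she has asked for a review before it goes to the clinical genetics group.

An activating ERBB4 variant can match wild type after a brief ligand pulse, yet exceed it after days of growth factor deprivation. Clean replicates cannot exclude this, so her table should read "undetermined: comparable to wild type after acute stimulation; prolonged deprivation not tested".

She should measure phosphorylation under the conditions used to test growth. After checking expression in early-passage lines, she should plate them sparsely, adding the known activating variant S303F. The next day, she should wash and switch to EGF-free medium that retains 10% serum and the other supplements, with and without continuous 50 ng/mL neuregulin-1β. Eight days later, she should blot and divide each phospho/total ERBB4 ratio by the wild-type ratio from the same medium, reporting total receptor too.

A reproducible excess supports "activating", ideally with increased growth in parallel wells. Negatives are informative only if S303F separates from wild type, and still need a second model, such as IL3-deprived Ba/F3 cells. The eight-day timing rests on limited evidence, which she can check with an S303F time course.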